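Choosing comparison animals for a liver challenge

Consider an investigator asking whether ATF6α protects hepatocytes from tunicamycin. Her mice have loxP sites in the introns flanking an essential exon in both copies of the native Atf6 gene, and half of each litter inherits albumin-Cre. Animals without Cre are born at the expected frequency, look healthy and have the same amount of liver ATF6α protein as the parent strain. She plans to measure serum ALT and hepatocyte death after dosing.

Most investigators would choose the Cre-negative littermates as controls, and here they would be right. That choice becomes unsafe when a transgene supports a homozygous mutant, since a small supply of wild-type protein competing with mutant protein can sustain health yet fail under stress. These mice make normal protein from the native gene, in normal amounts, with no mutant competitor. She should randomize both genotypes to drug or vehicle, confirm deletion, apply humane endpoints and compare the drug responses in the ordinary way.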